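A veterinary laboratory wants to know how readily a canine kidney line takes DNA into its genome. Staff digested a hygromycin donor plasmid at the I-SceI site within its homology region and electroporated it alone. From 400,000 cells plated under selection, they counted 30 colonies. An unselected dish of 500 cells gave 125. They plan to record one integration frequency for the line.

A hasty figure would attribute to the cells something that may depend on how the donor was prepared. A colony requires a cell that survives plating and DNA that lasts long enough to integrate. Thus colonies = cells plated × plating efficiency × integration frequency. Here the frequency is 30/(400,000 × 0.25) = 0.0003.

That division corrects for lost cells but leaves any loss of DNA hidden. Free ends promote integration, yet they may also expose DNA to degradation during delivery. In electroporated human fibrosarcoma cells with an uncut chromosome, pre-cut donor can yield about a third as many colonies as circular donor cleaved inside the cell, and targeting suffers too. The mechanism is unproven, and dog cells may differ.

To find out, deliver 10 micrograms of circular donor with about 13 micrograms of plasmid expressing nuclear-localized I-SceI in 0.8 mL. Alongside it, run pre-cut donor and uncut donor without nuclease, matching total DNA with empty vector. Measure each condition's own plating efficiency, and report each frequency with its donor form.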